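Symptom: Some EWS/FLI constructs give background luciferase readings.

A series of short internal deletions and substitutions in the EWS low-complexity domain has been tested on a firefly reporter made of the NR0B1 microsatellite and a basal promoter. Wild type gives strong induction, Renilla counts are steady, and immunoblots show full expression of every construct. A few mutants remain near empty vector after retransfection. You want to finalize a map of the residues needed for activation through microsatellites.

Possible cause: The reporter omits the repeat's native surroundings. A mutant can look almost dead here, equal wild type on the native promoter, and have partial activity at endogenous genes. Good controls do not exclude this, and changing repeat length may not help. Do not mark any mutant inactive yet.

Remedy:

1. Clone about 1.6 kb of the native NR0B1 promoter, with its microsatellite and transcription start site, into a promoterless firefly vector. This is the essential addition, because it can reveal residual activity.
2. Keep the isolated reporter to test whether the repeat suffices, making sure both carry the same allele.
3. As a precaution, build a repeat-free version of each.
4. Test the whole series on both designs at comparable protein levels, alongside wild type, empty vector and a full EWS-domain deletion.
5. Calculate fold induction F as firefly/Renilla divided by that ratio with empty expression vector. Relative activity is (F_mutant − 1)/(F_wild-type − 1). Set the inactive range from the deletion control's replicate variation. Never average across reporters.
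6. Score mutants as active if both respond, context-dependent if only one does, and inactive in these assays if neither does. Credit the microsatellite only if removing it lowers induction.
7. Take representatives of every class, including negatives, into Ewing sarcoma cells. Deplete endogenous EWS/FLI, rescue with the mutant and measure many targets, preferably by RNA sequencing. Compare the fraction rescued and the size and direction of changes with wild-type rescue, which is itself incomplete. The native reporter alone can overstate function.
8. Test transformation separately, since partial gene rescue need not restore colony formation.

Limits: Evidence for the discrepancy is narrow, its frequency is unknown, and compensation by neighboring factors is unproven. Whether the residual native-promoter activity needs the repeat is also unsettled, so check it with your repeat-free construct.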